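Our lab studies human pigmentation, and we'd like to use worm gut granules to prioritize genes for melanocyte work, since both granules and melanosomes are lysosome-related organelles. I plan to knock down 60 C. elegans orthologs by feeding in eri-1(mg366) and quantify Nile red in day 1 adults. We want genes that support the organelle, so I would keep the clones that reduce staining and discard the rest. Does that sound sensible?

Please keep the clones that increase staining too. In this assay, some knockdowns that brighten eri-1 make wild-type worms dimmer, and the converse also occurs. Your filter could throw out genes you want and retain ones you don't. What produces the discrepancy has still to be worked out, but you can find the affected clones without knowing.

Take hits of both kinds into N2 for four biological replicates, normalizing each strain to its own empty vector. Expect many to keep their direction at reduced strength, and interpret those as you intended.

For any that cross over, assay N2 and eri-1 in parallel, at equal stages and from shared RNAi cultures. Add vector and pgp-2 RNAi, a dependable way to reduce this staining, and examine the worms for arrest or intestinal injury. A crossover that fails to repeat was most likely due to the run.

If it repeats in healthy worms, enter both directions in your candidate table. Advance that gene as a positive regulator only when a worm mutant or rescue supports the call.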